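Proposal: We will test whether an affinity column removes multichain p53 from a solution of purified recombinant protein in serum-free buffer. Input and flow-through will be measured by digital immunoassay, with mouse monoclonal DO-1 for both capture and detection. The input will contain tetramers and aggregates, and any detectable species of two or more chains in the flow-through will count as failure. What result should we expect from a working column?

Review: Human anti-mouse antibodies, the familiar worry with such sandwiches, cannot interfere in serum-free buffer. More relevant is that a single-antibody pair responds to repeated epitopes, whether they arise by proper assembly or by misfolding. Native oligomers probably inflate control readings in plasma p53 assays for this reason, obscuring the aggregates in patients.

That misleads only when the two forms must be told apart. Tetramers may well register here, but an escaped tetramer fails the column just as an escaped aggregate does, so the verdict is the same.

A working column should give a strong input signal and a flow-through indistinguishable from the blank. Proceed with DO-1 on both sides.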